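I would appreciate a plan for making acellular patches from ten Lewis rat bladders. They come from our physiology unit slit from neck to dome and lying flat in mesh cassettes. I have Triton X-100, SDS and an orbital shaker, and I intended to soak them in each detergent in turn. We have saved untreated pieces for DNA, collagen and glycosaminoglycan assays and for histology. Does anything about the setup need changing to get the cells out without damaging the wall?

Most people would start with detergent baths on a shaker, and that is the right choice here. Trouble arises when detergent is pumped into an intact bladder that can empty only through its urethra. The organ fills, retains more DNA and loses matrix, which is why its apex is normally best removed. Your bladders are already open sheets with no cavity to fill, so you can proceed as intended.

1. Freeze the tissue at −80°C for at least 24 hours, then thaw it at room temperature to help break up the cells.
2. Submerge the cassettes in plenty of 1% Triton X-100 and shake gently, making sure that liquid reaches both faces. Try 6 hours initially.
3. Wash in deionized water for 1 hour.
4. Transfer to 1% SDS, initially for 2 hours. These times are borrowed from luminal perfusion and are not established for soaking, which may take longer. Take pilot pieces out at intervals and adopt the shortest exposure that clears nuclei.
5. Wash in deionized water for 24 hours, changing it several times to carry away the detergent.
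6. Stain sections with DAPI, measure wall thickness, and assay DNA, collagen and glycosaminoglycans alongside your saved pieces. Look for an absence of nuclear material, with thickness and matrix content close to the untreated values.
7. Weigh a sample before and after drying to obtain its water fraction. Content per dry weight equals content per wet weight divided by (1 − water fraction). Judge DNA against the customary limit of 50 ng/mg on that dry basis, and consider a nuclease treatment if it remains too high.
8. Confirm that a scaffold extract is not cytotoxic before you seed anything.

Take one or two bladders through the whole sequence first. Once they pass, process the rest with the same bath volume, shaking speed and timing.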